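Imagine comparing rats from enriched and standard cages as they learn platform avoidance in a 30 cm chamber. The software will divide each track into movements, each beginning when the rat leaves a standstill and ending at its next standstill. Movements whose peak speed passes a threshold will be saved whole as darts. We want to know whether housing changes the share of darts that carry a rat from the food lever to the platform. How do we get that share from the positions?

Write the position at time t as x(t), and let a saved dart run from time a to time b. Its zone label is the set of goals that x(t) touches over that interval. Let the complete movement containing the dart begin at time s and finish at time e. Its origin is then x(s) and its destination x(e).

If only the frames above a speed threshold were saved, a could fall after s and b before e, leaving both ends outside the record. Brief darts of that kind need labelling with and without 1 s on each side, because in rat platform avoidance the added track can change which group differences are detectable.

Here, however, each dart is saved from standstill to standstill. The threshold selects movements without trimming them. Thus a = s and b = e, and the origin and destination are already in the record. Any extension could add only rest or portions of other movements. The ordinary calculation follows.

1. Define the lever and platform zones identically for all rats.
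2. Label each dart as platform, lever, both or neither, using x(t) from a to b.
3. Among darts touching both, select those with x(a) in the lever zone and x(b) on the platform. The order of the endpoints supplies the direction.
4. For each rat with at least one dart, call the number selected k and the total number of darts n. The required share is p = k/n.
5. Compare p between housing conditions, allowing for shared cages and treating darts from one rat as repeated observations.

Each dart counted in k is, by construction, one complete movement from lever to platform. Use the bout-only labels, and state the standstill definition when reporting the housing comparison.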